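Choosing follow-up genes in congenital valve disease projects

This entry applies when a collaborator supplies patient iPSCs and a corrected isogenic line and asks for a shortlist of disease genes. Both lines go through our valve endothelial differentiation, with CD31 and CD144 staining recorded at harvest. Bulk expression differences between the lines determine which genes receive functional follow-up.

The usual practice is to sequence all CD31+ CD144+ cells, but these include vascular endothelium, whose varying share can masquerade as a genotype effect.

1. Stain unfixed cells for CD144, LEPR and CLDN5, using validated extracellular-epitope antibodies, because internal epitopes are inaccessible.
2. Exclude CLDN5+ cells from the live CD144+ gate, because they are vascular.
3. Build the shortlist from LEPR+ CLDN5− cells, which cover valve and chamber endocardium.
4. Never require NPR3, because valve endothelium would be lost.
5. Check both lines' fractions by qPCR first, because this sort has had little validation.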